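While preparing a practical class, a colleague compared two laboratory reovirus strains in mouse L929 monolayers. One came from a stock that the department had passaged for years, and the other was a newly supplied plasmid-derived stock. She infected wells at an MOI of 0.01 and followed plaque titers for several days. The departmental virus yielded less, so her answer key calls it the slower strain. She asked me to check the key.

Plaque counts miss the defective particles that can build up over passages and hold back normal virus, even at 0.01. Her answer may therefore describe only that old stock. She should infect triplicate wells with each strain at 0.001, 0.01 and 0.1, naming the lowest as the main test beforehand. The key stands if the departmental virus lags during the rise at all three. Lagging only with larger inocula points to the stock. These doses come from slender influenza evidence, so she should confirm that reading with a plaque-purified preparation.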